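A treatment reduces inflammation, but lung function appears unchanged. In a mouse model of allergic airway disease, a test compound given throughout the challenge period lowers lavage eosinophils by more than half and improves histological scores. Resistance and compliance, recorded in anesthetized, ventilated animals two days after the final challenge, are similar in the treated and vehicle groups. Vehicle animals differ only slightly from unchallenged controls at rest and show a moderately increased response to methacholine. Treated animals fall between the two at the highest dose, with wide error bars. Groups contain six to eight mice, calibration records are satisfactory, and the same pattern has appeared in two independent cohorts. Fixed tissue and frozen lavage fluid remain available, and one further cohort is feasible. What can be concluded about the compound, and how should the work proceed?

The compound reduces allergic airway inflammation, but its effect on lung function is unresolved. The resting measurements show almost no deficit to correct, and an intermediate methacholine response with wide error bars is compatible with both substantial benefit and none.

First, reanalyze the full dose-response curves from both cohorts, accounting for cohort and repeated measurements, and report the treatment effect with its confidence interval. Meanwhile, measure IL-13 in the lavage fluid and quantify mucus by PAS staining. Hyperresponsiveness can persist despite fewer eosinophils, so unchanged IL-13 and mucus would suggest that the compound spares its main drivers, while reductions would favor a missed benefit.

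Check how compliance was measured. After dust mite exposure, oscillometry and partial pressure-volume loops can miss a large deficit that full-range loops from degassed lungs detect, probably because degassing equalizes starting volume. Pilot this terminal maneuver in a few challenged and control mice without methacholine, since your model may differ.

Use the last cohort for one prespecified endpoint: full-range compliance if the pilot separates well, otherwise area under the methacholine resistance curve. Power it from the observed variance: detecting a difference of one standard deviation takes about 17 mice each in the vehicle and treated groups. Add smaller unchallenged and dexamethasone groups (typically 1 mg/kg), randomize and blind, and measure at 24 hours, when hyperresponsiveness is often greater.

If dexamethasone works and the confidence interval excludes a worthwhile compound effect, conclude that the compound reduces inflammation without improving that endpoint. If neither works, the assay remains uninformative. If the required numbers are impractical, report the anti-inflammatory result and leave function explicitly open.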